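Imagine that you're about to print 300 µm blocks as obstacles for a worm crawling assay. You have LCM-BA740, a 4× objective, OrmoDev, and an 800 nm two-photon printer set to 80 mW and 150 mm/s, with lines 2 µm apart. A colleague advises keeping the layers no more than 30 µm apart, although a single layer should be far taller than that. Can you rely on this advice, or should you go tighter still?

You can rely on it. At your settings, 30 µm keeps blocks of that size intact, and you needn't tighten further. Don't let the tall single layer tempt you, because it can exaggerate workable spacing roughly fivefold. Spread the layers too far and development leaves you short blocks, warped blocks or nothing, even if you add power.

You're after the widest spacing that delivers a whole block near its intended height, and going tighter can make it too tall. So set 30 µm, develop your blocks, and measure their final height from the side.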